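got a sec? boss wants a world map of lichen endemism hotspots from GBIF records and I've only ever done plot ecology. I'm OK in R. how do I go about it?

I'd map weighted endemism on an equal-area grid, then check how much of it reflects collecting effort, which for lichens is very uneven.

1. Download georeferenced records with rgbif's occ_download and keep the DOI. Lichens aren't a single taxon, so filter fungi against a list of lichenized genera.
2. Resolve synonyms using Species Fungorum, keep species-level identifications, and run CoordinateCleaner to catch country centroids and herbarium addresses.
3. Use sf to assign records to 200 km cells in an equal-area projection. You now have a familiar plot-by-species matrix.
4. Give each species a weight of one divided by its number of occupied cells, and sum within cells. The phyloregion package does this with weighted_endemism. Dividing by richness gives corrected weighted endemism, which shows how restricted the average species is.
5. Grey out poorly sampled cells, starting at fewer than 100 records, and call the top 5% of the rest hotspots.
6. Plot log endemism against log record count. Hotspots well above the trend are the most convincing.
7. Repeat at 100 and 400 km, and without single-record species, to see which persist. If those species create isolated hotspots at collecting sites, soften their influence by weighting all species by 1/(occupied area + c). Try c = 60,000 km², then adjust until the specks fade but well-documented centers remain.

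Get the script working on one family, such as Parmeliaceae, first. Give your boss a record-count map alongside the result, because much of the tropics will be unknown rather than poor in endemics.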